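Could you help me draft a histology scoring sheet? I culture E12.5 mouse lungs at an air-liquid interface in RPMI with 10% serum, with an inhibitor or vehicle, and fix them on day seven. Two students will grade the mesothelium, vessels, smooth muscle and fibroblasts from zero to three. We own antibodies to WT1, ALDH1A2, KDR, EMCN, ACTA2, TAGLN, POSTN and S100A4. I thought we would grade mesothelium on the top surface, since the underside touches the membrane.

Leave the mesothelial grade off the sheet for now. At this culture age, WT1 and ALDH1A2 can depart from their embryonic patterns in vehicle controls. Choosing the top surface does not solve that, and neither does combining the antibodies. Your students could end up giving normal explants a zero.

1. Establish normal from your own cultures. Stain day-seven vehicle explants from independent preparations before writing any grade descriptions.
2. Put identically processed, uncultured E14.5 lung in the same run. A proper mesothelial outline there, with none in explants, implicates culture and shows that the antibodies work.
3. Select the panel by reproducibility. Start with EMCN for vessels, ACTA2 or TAGLN for smooth muscle, and POSTN for fibroblast matrix, all of which tend to resemble their in vivo patterns. Expect to drop KDR, which can fail with endothelium still present. S100A4 is usable, provided you do not demand its full embryonic distribution.
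4. Give the students this instruction: "Absent, patchy or misplaced WT1 or ALDH1A2 does not by itself show damage, poor technique or an inhibitor effect." Unless your vehicle explants validate those markers, have them enter "not assessable". They should neither calculate surface coverage nor add a zero to the total.
5. Decide whether mesothelium is central to your question. If so, study it in uncultured lungs, sample from explantation onward to look for a period when the markers hold, or validate a separate lineage label.
6. Test the completed sheet on vehicle slides with their identities hidden. Whenever a criterion calls these abnormal, revise it or discard its marker before grading the treated group.

These cautions rest on limited qualitative evidence. Nobody should read them as proof that the cells vanish, and the timing, extent and cause of the changes are unsettled. Your control run will show what can be scored in your hands.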